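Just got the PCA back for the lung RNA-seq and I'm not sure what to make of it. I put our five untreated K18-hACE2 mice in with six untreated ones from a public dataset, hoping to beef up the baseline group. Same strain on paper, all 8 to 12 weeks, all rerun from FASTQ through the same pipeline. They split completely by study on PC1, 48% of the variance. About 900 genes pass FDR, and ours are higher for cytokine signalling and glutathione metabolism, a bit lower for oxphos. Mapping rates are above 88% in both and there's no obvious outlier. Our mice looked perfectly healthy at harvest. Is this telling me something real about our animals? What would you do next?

It's most likely a study effect. A shared pipeline can't remove differences in housing, harvest or library prep, and batch correction can't separate those from biology here. I'd keep your five as the baseline and use the public set only for comparison.

- Compare sex, euthanasia, perfusion, library type and gene body coverage first.
- Check Nnt in all eleven. B6J lacks exons 7 to 11, but K18-hACE2 began on B6J × SJL and can retain the intact allele. A mismatch might contribute to your signals, though it would be confounded with study. The reference genome is B6J, so search raw reads for exons 2 and 9 of full-length Nnt (BBDuk, exact 31-mers). Clear support for both means an intact allele, while ample exon 2 alone indicates homozygous deletion. Confirm yours by PCR.
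- Look at interferon and neutrophil genes, such as Isg15 and S100a8. If they're clearly raised, review your colony's health reports, since infections can be silent.

If you need more baseline animals, harvest your own alongside the treated group.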